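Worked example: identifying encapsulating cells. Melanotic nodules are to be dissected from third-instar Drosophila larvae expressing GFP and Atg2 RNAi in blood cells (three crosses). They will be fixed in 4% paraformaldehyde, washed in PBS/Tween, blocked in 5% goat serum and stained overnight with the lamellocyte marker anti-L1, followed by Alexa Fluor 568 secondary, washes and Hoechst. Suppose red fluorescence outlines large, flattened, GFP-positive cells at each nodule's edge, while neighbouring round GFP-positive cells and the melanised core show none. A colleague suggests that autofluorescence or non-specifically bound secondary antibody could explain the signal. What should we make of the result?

I can test the colleague's alternatives by asking where each would put the red signal. Autofluorescence is a reasonable thought, since melanisation chemistry and aldehyde fixation can both generate fluorescent products. But fluorescence from melanisation should follow the pigmented material and its margin, while fixation background should appear in round and flat cells alike. Here the signal traces the outlines of one cell type. The dark core is weak evidence alone, because melanin absorbs light, but the unstained round cells are informative. Their GFP is visible, so light clearly gets in and out, and their lack of red also argues against GFP bleeding into that channel.

Could the secondary simply be sticking to the nodule's accessible surface? That could give a bright rim around an unstained interior, but it should also coat neighbouring round cells and exposed debris. Those cells went through the same fixation, block, antibodies and washes, and show nothing. To explain the pattern, the secondary would need a strong preference for the flattened cells despite serum blocking and detergent washes. Flies lack the classical Fc receptors that cause such selective binding in mammalian leukocytes, so I have no good reason to expect that. Omitting the primary would test it formally, but the interpretation doesn't hinge on that control.

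Meanwhile, three observations agree. GFP identifies the cells as blood cells, their large, flattened shape and position are characteristic of encapsulating lamellocytes, and the outline is the distribution I expect for the L1 surface antigen.

I would read this as specific L1 staining and conclude that lamellocytes form the encapsulating layer at the edge of these nodules. The round GFP-positive, L1-negative neighbours are other haemocytes, most likely plasmatocytes. Neither autofluorescence nor sticky secondary is a plausible explanation for such a selective pattern.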